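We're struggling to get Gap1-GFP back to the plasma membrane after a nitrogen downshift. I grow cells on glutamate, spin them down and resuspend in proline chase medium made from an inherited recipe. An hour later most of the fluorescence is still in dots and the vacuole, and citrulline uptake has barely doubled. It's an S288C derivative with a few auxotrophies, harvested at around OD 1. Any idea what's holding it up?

Check that inherited recipe first, because "chase" medium often contains cycloheximide. My suspects, in order, are:

1. The medium contains a translation inhibitor. Cycloheximide raises internal amino acid pools, favoring vacuolar sorting, and blocks the new Gap1 synthesis that normally contributes to recovery. It can also stop internalized Fur4 returning to the surface, though that may not hold for Gap1. Leave it out.

2. The medium isn't really nitrogen poor. Casamino acids, dropout mix or generous supplements can keep Gap1 inside. Use yeast nitrogen base without amino acids or ammonium sulfate, 2% glucose, 0.1% proline and only essential supplements. Better still, use a prototroph or complement the markers.

3. The cells are too dense or carry glutamate over. Harvest at OD 0.2 to 0.5 and wash twice with warm proline medium, ideally on a filter.

To separate these, split one washed, low-density culture between the old recipe and fresh minimal proline medium, then check rims and uptake at 0, 30, 60 and 120 minutes. Recovery in fresh medium alone implicates the recipe, while recovery in both implicates handling. Include cells grown overnight on proline. If even those lack rims, test the construct in a prototroph.

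Don't expect the vacuole to clear, since GFP lingers there after Gap1 is degraded. If you need to demonstrate recycling specifically, shut off a regulatable GAP1 construct before the shift.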